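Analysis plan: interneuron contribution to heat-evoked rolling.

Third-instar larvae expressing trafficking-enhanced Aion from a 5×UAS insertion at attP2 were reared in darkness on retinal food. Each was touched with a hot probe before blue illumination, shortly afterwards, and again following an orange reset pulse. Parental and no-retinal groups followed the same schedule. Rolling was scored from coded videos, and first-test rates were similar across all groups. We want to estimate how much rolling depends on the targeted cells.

An opsin with added trafficking signals reaches the membrane efficiently and needs comparatively little expression. When it is driven from a strong vector such as 20×UAS, behaviour can be impaired before activation, making the first test a poor reference. This line uses 5×UAS, and its unlit responses match the controls, so that concern does not apply.

We will therefore use the standard within-animal comparison. A mixed logistic model will include group, test phase and their interaction, with a random intercept for each larva. We will report suppression and recovery relative to controls, with confidence intervals.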